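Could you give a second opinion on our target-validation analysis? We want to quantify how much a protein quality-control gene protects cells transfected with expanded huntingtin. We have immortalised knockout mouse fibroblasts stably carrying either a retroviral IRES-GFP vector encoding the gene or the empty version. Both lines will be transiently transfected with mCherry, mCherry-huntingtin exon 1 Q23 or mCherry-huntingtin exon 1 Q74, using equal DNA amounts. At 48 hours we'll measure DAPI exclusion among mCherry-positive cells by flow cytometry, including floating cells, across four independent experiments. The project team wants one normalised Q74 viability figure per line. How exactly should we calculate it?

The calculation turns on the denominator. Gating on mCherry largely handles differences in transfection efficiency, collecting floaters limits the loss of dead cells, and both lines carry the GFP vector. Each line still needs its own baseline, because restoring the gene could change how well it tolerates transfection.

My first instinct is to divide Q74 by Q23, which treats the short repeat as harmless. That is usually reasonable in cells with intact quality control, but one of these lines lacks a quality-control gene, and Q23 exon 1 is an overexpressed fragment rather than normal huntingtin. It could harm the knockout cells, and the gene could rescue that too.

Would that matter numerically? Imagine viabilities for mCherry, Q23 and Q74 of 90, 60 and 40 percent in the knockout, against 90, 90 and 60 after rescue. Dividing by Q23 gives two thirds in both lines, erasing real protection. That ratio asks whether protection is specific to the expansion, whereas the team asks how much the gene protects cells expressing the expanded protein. Does mCherry alone escape that objection? It too is an overexpressed protein, entering cells that lack a quality-control gene and already make GFP. Suppose mCherry and Q74 gave 45 and 30 percent in the knockout, against 90 and 60 after rescue. Both ratios would again be two thirds, and the team could abandon a target that had doubled survival. Any control that selectively kills the knockout makes it look less vulnerable and understates rescue.

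I can't tell whether that happens in your lines, and all three planned conditions express something. So add wells given transfection reagent without DNA, for each line in every experiment.

Divide the DAPI-negative fraction of mCherry-positive Q74 cells by the DAPI-negative fraction in that line's reagent-only wells, where you apply every gate except mCherry. Average the four experimental ratios to get one figure per line. Look at the raw reagent-only values too, in case the reagent itself affects the lines unequally.

Calculate mCherry and Q23 the same way and show them beside the headline figure. Dividing by mCherry becomes reasonable only if it scores near one in both lines. If the controls fall only in the knockout, that suggests the gene protects against general expression stress, and any expansion-specific claim still needs Q74 to differ from Q23.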